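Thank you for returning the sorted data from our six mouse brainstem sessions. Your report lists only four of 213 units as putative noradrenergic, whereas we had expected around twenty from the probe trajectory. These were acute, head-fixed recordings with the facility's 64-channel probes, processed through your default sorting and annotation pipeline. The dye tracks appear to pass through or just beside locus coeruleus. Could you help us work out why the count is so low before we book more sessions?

The first thing to suspect is that our default processing missed or mislabelled these cells, although a near miss with the probe is also plausible. The existing data should distinguish these, so please hold off booking. I would check in this order:

1. Annotation may have excluded them. Minimum firing rate or spike count rules penalise slow cells, and width cutoffs or notch requirements reject some real noradrenergic units. We should review all clusters at the expected depth, including rejects, for firing around 0.5 to 5 Hz and a burst followed by a pause after startling stimuli. Their troughs can come disproportionately late even at ordinary widths, so we could also plot onset-to-trough time divided by onset-to-zero-crossing time, main peak upward. This may not hold for mouse probe recordings, but any separate high-ratio group would deserve review.

2. Sorting may have lost them. Broad spikes are attenuated by filtering, while tightly packed, synchronous cells can be merged. If raw traces show unassigned spikes, we should re-sort one session with a 150 Hz high-pass, a longer waveform window and manual curation.

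3. Few sites may have been inside the nucleus, which is only a few hundred micrometres wide. A track 100 micrometres away can miss it. Tyrosine hydroxylase staining of your dye sections will help, and jaw-related activity suggests you were lateral.

Could you send the track images, insertion depths and any pupil or stimulus records? If the raw data show no characteristic activity, I would next map with brief tail pinches in 100 micrometre steps and confirm with clonidine at the end, or use optotagging if available.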